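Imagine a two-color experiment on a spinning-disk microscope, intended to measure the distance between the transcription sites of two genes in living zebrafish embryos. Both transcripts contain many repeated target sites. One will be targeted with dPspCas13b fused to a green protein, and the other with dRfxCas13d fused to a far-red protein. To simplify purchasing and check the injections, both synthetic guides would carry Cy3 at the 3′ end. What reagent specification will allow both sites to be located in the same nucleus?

A distance requires two spots, and each spot requires a guide that brings its protein to the RNA. Losing either channel therefore loses the measurement.

Each guide consists of a spacer and a direct repeat. PspCas13b has the spacer at the 5′ end, while RfxCas13d has it at the 3′ end. A uniform 3′ label thus lands on one repeat and one spacer.

For dPspCas13b in these embryos, Cy3 on the repeat abolishes labeling, and Cy3 on the spacer end gives better signal-to-noise than an unmodified transcribed guide. It follows that this dye must move to the 5′ end.

For dRfxCas13d, the working design has 2′-O-methyl 3′-phosphorothioate (MS) on the 3′ spacer end. A dye there is a reasonable candidate, but would first need comparing with the MS and unmodified guides, using one spacer, equal doses, protein-channel signal-to-noise and single-molecule FISH.

One dye is enough to check a shared injection. Order a 5′-Cy3 guide for about 0.9 ng of dPspCas13b per embryo, and a dye-free 3′-MS guide for about 7 ng of dRfxCas13d.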